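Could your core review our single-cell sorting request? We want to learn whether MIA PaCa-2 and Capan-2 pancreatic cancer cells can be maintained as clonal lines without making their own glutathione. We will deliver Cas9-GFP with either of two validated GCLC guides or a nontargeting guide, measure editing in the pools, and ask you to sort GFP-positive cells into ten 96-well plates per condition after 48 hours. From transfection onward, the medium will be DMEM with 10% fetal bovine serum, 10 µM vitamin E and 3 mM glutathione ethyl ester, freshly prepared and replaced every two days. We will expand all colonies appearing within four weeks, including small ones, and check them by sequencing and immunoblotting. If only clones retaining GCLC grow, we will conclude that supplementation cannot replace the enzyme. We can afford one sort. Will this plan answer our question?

Ten plates per condition, two validated guides and measured pool editing should give you plenty of chances to recover knockouts if these lines clone reasonably well. The nontargeting plates will show whether they do. Keeping small colonies protects against overlooking slow growers, and sequencing with immunoblotting will expose clones that retain the enzyme. A verified knockout that keeps growing would give you a clear yes.

A negative result depends on what the supplement actually delivers. A 100 µL well receives 300 nanomoles of ester, whereas one cell contains around ten femtomoles of glutathione, so the cell will never exhaust it. But the ester must enter and be cleaved fast enough to replace a pool that turns over in hours to a day. Meanwhile, in warm, oxygenated medium with serum, it can oxidize and hydrolyze to forms that enter poorly. Fresh preparation secures the starting dose without telling you what remains on the second day.

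That oxidation can also generate peroxide. If just one percent of a 3 mM thiol oxidizes this way, it yields about 15 µM in total. A dense culture clears peroxide quickly, but a lone cell must rely largely on what the medium removes. Vitamin E protects membranes without replacing glutathione's other functions. Your knockouts could therefore face repeated shortages and oxidant exposure while cells retaining GCLC cope with both. You would recover only enzyme-positive clones, with healthy control plates, even if better delivery could sustain the knockouts. I cannot say that this will happen, but nothing in the plan would distinguish it from a real need for the enzyme.

I would hold the sort for a short pilot in both lines, using buthionine sulfoximine to inhibit GCLC. Check that the ester maintains intracellular glutathione through the full 48 hours, and that it rescues colony growth at clonal density, adjusting the feeding schedule as needed. Then sort under the conditions that pass. If knockouts still fail, conclude that this regimen did not support them, which is as far as one negative sort can go.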